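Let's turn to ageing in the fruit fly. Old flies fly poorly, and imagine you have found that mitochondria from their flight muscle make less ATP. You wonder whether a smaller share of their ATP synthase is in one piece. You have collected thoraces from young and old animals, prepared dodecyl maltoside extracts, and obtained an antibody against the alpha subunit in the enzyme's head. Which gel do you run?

Run high-resolution clear-native PAGE. You leave Coomassie out of everything and add 0.05% deoxycholate and 0.02% dodecyl maltoside to the cathode buffer. Together they form negatively charged micelles that carry your proteins through the gel.

Why not blue-native, which you all know? Because the blue dye can knock the F1 head off the Fo base. On your blot, a head that fell off this afternoon looks like one that was never attached, and you blame old age. You might offer to try a second detergent, but the dye is in that control too. You haven't tested it.

Can you subtract the damage? No, there is no established correction. The evidence is qualitative, the splitting is partial and inconsistent, and young and old samples needn't suffer equally.

So match your detergent-to-protein ratios, run the clear gel cold, and stop before the front leaves. Blot for alpha, then divide the intact enzyme's signal by all the signal in that lane. That is your rough assembled fraction. Healthy young flies should have few loose heads. Finally, put one extract through both systems, and distrust any F1 that turns up only with dye.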